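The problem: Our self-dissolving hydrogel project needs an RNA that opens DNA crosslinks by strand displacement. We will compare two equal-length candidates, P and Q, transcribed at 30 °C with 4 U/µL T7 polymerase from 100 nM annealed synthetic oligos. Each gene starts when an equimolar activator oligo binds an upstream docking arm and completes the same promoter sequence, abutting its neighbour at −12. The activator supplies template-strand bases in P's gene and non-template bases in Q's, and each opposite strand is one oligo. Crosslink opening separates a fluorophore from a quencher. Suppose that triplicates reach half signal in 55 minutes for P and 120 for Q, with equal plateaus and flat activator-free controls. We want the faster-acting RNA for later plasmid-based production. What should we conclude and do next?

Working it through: So P's reaction gets halfway in less than half the time, but that clock covers both making the RNA and using it. Let's see whether anything besides the RNA could produce the gap. Leaky transcription or spontaneous crosslink opening would show in the activator-free controls, and those are flat. A large inactive fraction of crosslinks in one reaction should lower its plateau, and the plateaus match. That match doesn't establish equal RNA output, though, because a slow gene will reach the same ceiling once all the crosslinks are open.

Are the genes making RNA equally fast, then? They share the enzyme concentration, transcript length and promoter sequence, but let's draw the strands. Where the activator abuts its neighbour, the backbone has a nick. In P that nick is in the template strand, and in Q it is in the non-template strand. From what I know of T7 polymerase, −12 lies within the region it binds as a duplex, between the upstream AT-rich contact and the bases read by the specificity loop. Its contacts with the two strands differ, so the two nicks need not be equally well tolerated. I can't confidently give the size or direction of that effect, but a roughly twofold difference in output seems plausible.

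Could plenty of polymerase hide it? That might compensate for weaker binding, but not necessarily for poorer initiation, and we haven't shown that either promoter is saturated. Triplicates just repeat the same pairing of candidate and nick. And a plasmid will have no nick at all, so any advantage from that source would vanish in production. P might really be better, but we could also be discarding the faster RNA.

I'd conclude only that P's construct is faster in this format, and hold off on cloning. Let's transcribe both candidates from intact, fully double-stranded promoters, gel-purify the full-length RNAs, and add them at equal measured concentrations to the same crosslink preparation at 30 °C. Whichever opens it faster goes into the plasmid.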